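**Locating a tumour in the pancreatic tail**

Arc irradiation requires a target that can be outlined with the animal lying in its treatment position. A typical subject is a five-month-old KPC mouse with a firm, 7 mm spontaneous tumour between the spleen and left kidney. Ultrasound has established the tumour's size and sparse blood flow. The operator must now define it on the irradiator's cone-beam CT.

Administer Fenestra LC intravenously at the supplier's recommended dose, and image after about 24 hours. Unenhanced scans fail to separate the tumour, while early scans chiefly display vessels. Given a day, this liver agent accumulates even in densely fibrotic KPC tumours, producing irregular enhancement that locally matches liver and can still be seen at six days. The spleen also brightens, so distinguish the two anatomically and retain the tumour's faint regions in the outline. The technique has had little validation and should be checked locally against ultrasound or dissection.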